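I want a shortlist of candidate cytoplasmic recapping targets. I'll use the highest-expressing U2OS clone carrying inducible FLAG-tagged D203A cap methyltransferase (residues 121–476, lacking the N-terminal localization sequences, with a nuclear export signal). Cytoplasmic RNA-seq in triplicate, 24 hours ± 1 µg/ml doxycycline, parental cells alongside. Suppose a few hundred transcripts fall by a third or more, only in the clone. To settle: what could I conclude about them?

Residues 121–476 retain the surface that binds RAM, the activating subunit of the methyltransferase. In the highest-expressing clone, the inactive protein could therefore hold some RAM in the cytoplasm, as well as competing with the normal enzyme for the recapping complex. If this substantially depleted nuclear RAM, methylation of newly made caps would suffer, and transcripts could fall without ever being recapped.

How much would that matter here? The export signal and missing N-terminus should limit direct competition in the nucleus, and a severe nuclear defect would tend to disturb expression broadly. A milder one could still lower a sensitive subset, so abundance alone cannot assign a mechanism to any one transcript. That would matter for naming proven targets, but real targets should still fall and be captured on a shortlist.

I could conclude that these transcripts decrease when the mutant is induced in this clone, and that they are reasonable candidates for dependence on cytoplasmic cap methylation. Their stability in treated parental cells argues against doxycycline alone, while comparing the clone with itself removes baseline clonal differences. The list will include indirect responses and miss targets whose abundance barely changes.

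I will go ahead, test the interaction between cell line and doxycycline, and rank hits by effect size and consistency across triplicates. The leading candidates can then go on to cap-status and 5′-end analysis to establish which are directly recapped.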